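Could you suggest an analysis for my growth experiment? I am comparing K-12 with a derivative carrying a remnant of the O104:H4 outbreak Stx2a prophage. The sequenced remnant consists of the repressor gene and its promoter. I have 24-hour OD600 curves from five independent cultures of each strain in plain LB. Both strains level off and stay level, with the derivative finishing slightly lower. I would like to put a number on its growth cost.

Use the ordinary comparison of rate and yield. K-12 carrying the complete outbreak phage or a close relative can grow normally, then crash to roughly 10-30% of its parent's final OD, apparently through spontaneous induction. Your remnant has no replication or lysis genes, so it cannot do that, and phage copy measurements are unnecessary.

Subtract the blanks, fit ln(OD) against time during exponential growth, and calculate doubling time as ln(2)/slope. Report the yield cost as 1 − derivative plateau/parent plateau, with a confidence interval based on the independent cultures.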